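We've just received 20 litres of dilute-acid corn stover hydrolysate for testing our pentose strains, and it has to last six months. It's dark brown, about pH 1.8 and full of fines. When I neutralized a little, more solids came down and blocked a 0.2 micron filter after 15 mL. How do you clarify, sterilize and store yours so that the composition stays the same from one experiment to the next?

I'd clarify the whole lot while acidic, freeze it in single-use portions, and neutralize and filter each just before use. It keeps best at pH 1.8, and since raising the pH always brings down more solids, sterile filtration has to come last.

First mix all 20 litres thoroughly so that every portion is identical. Let it settle for a day or two at 4 °C, siphon off the liquid, and centrifuge the sludge at about 8,000 to 10,000 g for 20 minutes. Pool the liquids, pass them through glass fibre and remix. Dispense into polypropylene or HDPE bottles with 20% headspace and store at -20 °C. If freezer space is short, 4 °C in the dark is a reasonable alternative, but watch for mould and freeze some reference samples.

For each experiment, thaw a bottle completely and mix it, because freezing concentrates the solutes unevenly. Bring it to your culture pH with 5 to 10 M NaOH or KOH, stirring and keeping it cool. Avoid overshooting, since alkali destroys sugars and changes the inhibitors. Record the base used and make up to a fixed volume. Leave it overnight at 4 °C, centrifuge again, recheck the pH at room temperature, and filter through glass fibre, then 0.45 micron and sterile 0.2 micron PES. The wait and spin do most to prevent clogging. For litre volumes, use a depth filter capsule ahead of the membrane. Don't autoclave it, as that changes both sugars and furans.

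Test your medium salts on a small sample first, because phosphate can cause another precipitate. If it does, add them before the overnight hold. Overliming is worthwhile only if your strains can't tolerate the diluted liquor, as it costs sugar and adds variability.

Measure glucose, xylose, arabinose, acetate, furfural and HMF now and monthly, and include one reference strain in every experiment. Before choosing your bottle size, test growth at 25, 50 and 75% strength to see how much each run will need.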